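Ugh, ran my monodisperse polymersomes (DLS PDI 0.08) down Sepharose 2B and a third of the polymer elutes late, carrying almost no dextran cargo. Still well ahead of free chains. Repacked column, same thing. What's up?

My best bet is spherical micelles, which have no lumen to carry dextran. A PDI of 0.08 doesn't establish monodispersity: DLS can miss micelles even at a third of the mass because vesicles scatter so much more strongly.

Run DLS on the late fractions alone, then cryo-TEM to distinguish:

1. Micelles, appearing as solid dots around 15 to 40 nm. Try slower water addition or longer, warmer hydration. If they persist, use a lower hydrophilic fraction or reprecipitate to remove chains with short hydrophobic blocks.
2. Tiny vesicles, appearing as rings with little internal volume. Cut any sonication or extrude through larger pores.

Also reinject the early peak. If it runs cleanly, the column isn't generating the late material, and you can simply pool the early fractions. Calculate loading against the polymer recovered in that pool. Before calling it uniform, image it too and get the size spread from SAXS or several hundred vesicles in cryo-TEM.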